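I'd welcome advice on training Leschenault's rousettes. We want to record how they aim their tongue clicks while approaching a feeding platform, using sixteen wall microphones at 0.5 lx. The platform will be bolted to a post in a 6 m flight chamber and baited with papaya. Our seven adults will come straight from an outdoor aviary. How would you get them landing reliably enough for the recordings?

Your animals will be new to the space, and your recordings require one of their senses to be largely removed. An experienced animal can often cope with that, because memory fills in what it can't perceive. A newcomer has no such memory and may need the missing sense to build one.

For your rousettes, the thing to be remembered is the platform's position, and the weakened sense is vision. If you began at 0.5 lx, you might spend weeks collecting aimless flights and decide that the animals were untrainable.

Their relative, the Egyptian fruit bat, may fail to learn a perch's location in near darkness, yet lands well there after learning it in a lit room. The probable reason is that sight reveals the layout over a longer range than sonar does. That rests on few animals, so for your species it is only a suspicion. Starting some bats at each light level and comparing their eventual success at 0.5 lx would test it.

If you just need the recordings, start all seven at about 28 lx. Let them explore until they find the papaya, with inaccessible fruit elsewhere to control for smell. Then vary the release point and train to 80% success on two consecutive days. Leave the platform and microphones in place, dim to 0.5 lx, and record from each bat only once it has met that criterion again.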